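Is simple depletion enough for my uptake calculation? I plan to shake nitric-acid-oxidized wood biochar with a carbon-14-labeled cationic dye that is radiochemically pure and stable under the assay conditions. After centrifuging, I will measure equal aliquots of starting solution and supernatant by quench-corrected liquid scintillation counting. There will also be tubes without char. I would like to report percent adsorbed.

Yes, depletion is enough here. Char oxidized with concentrated nitric acid causes trouble when the remaining dye is estimated from absorbance. It can turn the liquid brown, making uptake look smaller, and shift some dyes' bands away from the measuring wavelength, making uptake look larger. An absorbance assay showing either sign needs its spectra checked before anyone quotes a percentage.

You are measuring radioactivity with quench correction. A labeled molecule decays at the same rate wherever its absorption band lies, and the correction accounts for counting efficiency lost to color. Since your dye is pure and stable, the activity in the liquid tracks the dye left there.

Calculate percent adsorbed as 100 × (Ai − Af)/Ai, where Ai and Af are the background-subtracted disintegrations per minute in equal volumes of starting solution and supernatant. Pipette without disturbing the pellet, and use the tubes without char to account for losses to the walls, as in any depletion experiment. Go ahead and report uptake from the corrected counts.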